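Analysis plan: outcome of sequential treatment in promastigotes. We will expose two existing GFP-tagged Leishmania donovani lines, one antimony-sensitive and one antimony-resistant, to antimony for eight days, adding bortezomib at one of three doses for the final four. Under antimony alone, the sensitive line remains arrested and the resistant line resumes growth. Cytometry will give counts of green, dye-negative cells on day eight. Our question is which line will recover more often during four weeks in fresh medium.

The primary endpoint will be the proportion of cultures regrown 28 days after washout. Cytometry will be secondary because arrested cells can keep their GFP and membranes without being able to divide, and a few undetected cells can restore a culture. Staining could thus put the lines in the wrong order.

We will wash twelve independent cultures per line and dose, alongside antimony-only controls, and examine them weekly. A culture will count as recovered if it contains motile, multiplying cells that survive passage. Each proportion will carry an exact 95% binomial interval and appear beside the absolute viable count. Failure of controls to regrow will prevent us from attributing failures to bortezomib.

For ordering supplies, we will provisionally assume recovery in a fifth to a quarter of sensitive cultures and about nine tenths of resistant ones. These guesses rest on thin evidence, and our own fractions will replace them.

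Negative flasks will be kept through week eight and reported as having no regrowth by the last inspection. We will not attribute a difference between two lines to resistance alone or extend it to amastigotes.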